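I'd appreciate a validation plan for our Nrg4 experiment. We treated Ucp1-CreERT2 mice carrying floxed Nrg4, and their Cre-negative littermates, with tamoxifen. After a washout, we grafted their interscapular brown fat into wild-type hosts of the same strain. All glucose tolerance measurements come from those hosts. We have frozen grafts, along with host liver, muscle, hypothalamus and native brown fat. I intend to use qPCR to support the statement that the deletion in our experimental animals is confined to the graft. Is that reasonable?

Data like yours arise when tamoxifen activates CreERT2 in cells that also carry a floxed allele. Those cells permanently lose the flanked DNA, and the intact transcript declines.

In a mouse carrying the driver throughout its body, this can happen in places a dissection panel misses. Ucp1-CreERT2 can recombine a reporter in a small fraction of choroid plexus cells, on limited evidence, so a phenotype in your donors would call for a reporter survey. Your measurements, however, come from wild-type hosts. Their own tissues have neither Cre nor loxP sites, and the only donor tissue they received was fat. Go ahead with qPCR.

1. Check the genotype records for each donor and host, since these are what establish that deletion is restricted to donor cells.

2. Trim adhering host tissue from each graft and extract RNA. Treat it with DNase and include a control without reverse transcriptase.

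3. Use an assay with a primer inside the floxed exon, so that a shortened transcript is not counted as intact. Choose reference genes that are stable across the graft groups.

4. Subtract the reference Ct from the Nrg4 Ct for each sample, then subtract the mean of that difference in control grafts. This gives ΔΔCt, and relative expression is 2^(−ΔΔCt) if amplification is close to fully efficient. Treat grafts sharing a donor as related samples.

5. Allow for some remaining transcript, because recombination may be incomplete and grafts contain other cell types. If the reduction is ambiguous, run genomic PCR for the recombined allele.

6. Assay the frozen host tissues if you want to look for compensation. Any expression change in host cells would reflect regulation, since they cannot undergo this deletion.

If the reduction is confirmed, report that wild-type hosts carried Nrg4-depleted brown fat grafts, and compare glucose tolerance between the groups as planned.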